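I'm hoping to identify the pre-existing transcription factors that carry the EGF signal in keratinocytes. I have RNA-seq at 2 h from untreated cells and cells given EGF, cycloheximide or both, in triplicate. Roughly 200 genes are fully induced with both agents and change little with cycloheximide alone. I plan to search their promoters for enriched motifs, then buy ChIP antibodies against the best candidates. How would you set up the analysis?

The common approach is to search every gene that resists cycloheximide at 2 h, but that set can include genes driven by newly made factors. Their induction may be roughly halved at 1 h and look normal an hour later, probably because the drug activates stress kinases and prevents feedback repression. This can happen even with little response to the drug alone. Their motifs could lead you to the wrong antibodies, so earlier sampling matters more than your search settings.

1. Measure the EGF response at 0.5, 1, 2 and 4 h, and note each gene's first significant rise. Do not classify by speed, because second phase genes can appear within an hour and some immediate early genes start late.
2. Collect untreated (U), EGF (S), cycloheximide (C) and combined (B) samples at those onsets and later. This usually means 1 and 2 h, plus 0.5 h for the fastest genes. Begin with 20 μM cycloheximide 10 minutes before EGF, and give C the same total exposure.
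3. Wherever EGF induction is significant, use linear normalized expression to calculate inhibition as 1 − (B − U)/(S − U).
4. Calculate 1 − (B − C)/(S − U) too, which treats the drug's own effect as additive. Set aside genes that switch class.
5. Assign genes to immediate early if inhibition stays below 20% from onset, including superinduced genes. Assign early inhibition of 20–80% to probable second phase, regardless of recovery. Assign inhibition above 80%, without a drug-only effect, to clear second phase.
6. Plot the four conditions over time. Immediate early genes often overshoot with cycloheximide by 2 h, so examine mere equality closely.
7. Search the immediate early promoters against expressed, uninduced promoters of similar GC content. Analyze second phase genes separately, omit unresolved ones, and then choose antibodies.

The evidence for recovery comes from one cell type and stimulus, and the cutoffs are conventional. Check that your leading motifs survive modest changes to them.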